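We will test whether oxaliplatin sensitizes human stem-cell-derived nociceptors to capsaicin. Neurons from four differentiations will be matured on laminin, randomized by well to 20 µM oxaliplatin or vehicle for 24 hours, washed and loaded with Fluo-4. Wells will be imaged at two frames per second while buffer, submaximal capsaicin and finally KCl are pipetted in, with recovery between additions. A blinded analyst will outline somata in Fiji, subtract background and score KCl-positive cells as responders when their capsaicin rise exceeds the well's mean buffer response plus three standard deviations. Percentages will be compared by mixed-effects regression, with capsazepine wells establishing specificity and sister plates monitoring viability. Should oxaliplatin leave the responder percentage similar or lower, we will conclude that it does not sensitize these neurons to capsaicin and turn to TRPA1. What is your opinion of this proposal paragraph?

Your last sentence makes a negative result decisive, so the question is whether real sensitization could leave the responder percentage flat. A saturating stimulus could do that, but you have chosen submaximal capsaicin. Toxicity could remove the most sensitive neurons, although the sister plates and KCl responses should reveal substantial loss. Desensitization is a small concern with a single capsaicin challenge, and capsazepine reasonably establishes that the signal depends on TRPV1.

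The scoring rule is harder to defend. Each well's threshold comes from its own buffer response, measured after treatment. Pipetting buffer applies shear to the neurons, and the same recording window captures spontaneous firing. Oxaliplatin can plausibly increase both mechanical sensitivity and spontaneous activity, raising the mean and especially the spread of those responses. Treated neurons would then have to clear a higher bar precisely because the drug had made them more excitable.

As a rough illustration, a vehicle well with a mean buffer rise of 5% and a standard deviation of 5% has a threshold of 20%. A treated well with both values at 15% has a threshold of 60%. A capsaicin response that grew from 30% to 55% would count in the first well and fail in the second, despite growing more than the buffer response did. Viability would look normal, KCl would still work, and capsazepine would still abolish responders. The regression would receive only the distorted classifications, and you could abandon TRPV1 for the wrong reason.

I would make two changes before submitting. Apply one threshold to both arms within each differentiation, derived from vehicle wells, and score the buffer additions against it too, so that pipetting responses are not mistaken for sensitization. Then make the move to TRPA1 conditional on excluding a meaningful increase in both responder percentage and capsaicin amplitude, each measured above buffer. I am confident that the present rule risks a false negative, though unsure how strongly oxaliplatin will alter buffer responses in these cells.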